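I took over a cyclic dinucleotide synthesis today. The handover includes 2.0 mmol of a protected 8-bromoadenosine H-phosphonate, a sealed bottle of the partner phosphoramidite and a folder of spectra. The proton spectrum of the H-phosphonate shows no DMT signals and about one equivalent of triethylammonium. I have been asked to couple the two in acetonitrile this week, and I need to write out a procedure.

Spectra like these arise when someone removes the DMT group and then purifies the H-phosphonate with triethylamine or a triethylammonium buffer present. In the usual one-pot route, the material would enter the coupling straight from dichloroacetic acid and pyridine. Mine has been isolated as a salt that may hardly dissolve in acetonitrile.

Simply adding activator is therefore a gamble. If the nucleoside is sitting on the bottom of the flask, neither extra pyridinium trifluoroacetate nor ethylthiotetrazole deals with the cause. I will repeat the acid treatment, once I have confirmed that the protecting groups tolerate it.

1. I will dissolve the salt in 24 mL of dichloromethane, add 0.36 mL of water and 24 mL of 6% dichloroacetic acid in dichloromethane, and stir for 10 minutes.
2. I will add 2.9 mL of pyridine, about two equivalents per acid.
3. I will concentrate and co-evaporate three times with anhydrous acetonitrile. I must avoid washing or chromatography, which could restore the triethylammonium form or remove pyridinium dichloroacetate, the likely activator.
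4. I will take up the residue in 5 mL of anhydrous acetonitrile. The amidite stays sealed until I see it dissolve.
5. I will add 2.6 mmol of amidite in acetonitrile, making about 20 mL, and stir for 10 minutes at room temperature with no further activator.
6. I will look for phosphorus signals near 140 ppm for the phosphite triester and 0–6 ppm for the H-phosphonate.
7. I will oxidize with 6.0 mmol of tert-butyl hydroperoxide for 30 minutes, then quench, detritylate and cyclize as usual.

The treatment may work by forming the H-phosphonic acid, though the species is uncertain with pyridine present. The evidence is slim, and I cannot say how much skipping it would cost. If a sample of my salt dissolves freely at 0.1 M, I can compare both routes on a small scale.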